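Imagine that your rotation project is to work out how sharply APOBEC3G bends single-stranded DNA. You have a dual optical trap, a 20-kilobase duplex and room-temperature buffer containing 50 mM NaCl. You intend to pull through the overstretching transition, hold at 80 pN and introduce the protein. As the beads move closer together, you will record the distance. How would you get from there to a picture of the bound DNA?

If you converted that distance straight into bending, you would be working from a shortening about ten times too large. Melting separates the bases, but the complementary strand is still attached, and most of the APOBEC3G signal depends on its presence.

Why should a slack strand matter? Probably the protein couples it to the taut one, so that each carries less tension and stretches less. That explanation is unproven, and the second strand might instead permit real compaction. Either way, your number would not describe what the protein does to one strand.

So you change the substrate. Bring the duplex to 50 pN and let T7 DNA polymerase, acting as an exonuclease, chew away the complement. Go back to your original buffer and to 80 pN. Record the bare extension, add 50 nM APOBEC3G, which is close to saturating, and wait for the plateau. Subtract the final extension from the bare one and divide by the number of single-stranded nucleotides. You will get a much smaller number, and that is the one to put into your bending model.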